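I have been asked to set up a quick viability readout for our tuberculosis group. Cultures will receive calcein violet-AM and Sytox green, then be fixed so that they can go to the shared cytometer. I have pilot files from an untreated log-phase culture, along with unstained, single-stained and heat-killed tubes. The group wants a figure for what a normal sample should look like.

A rushed answer would put normal at 60–70% live, some 25–30 points too low. I could easily excuse that figure by saying that the waxy envelope excludes calcein and formaldehyde makes cells leak. But calcein loads well, and both stains survive pelleting and fixation. I should expect about 90–95% calcein-only and 0–5% Sytox-only.

My main concern is the Sytox boundary. Live cells carry some green background, so quadrants based on unstained cells can slice through them. I will take only the calcein threshold from the unstained tube, then draw a polygon around the whole live cluster in the dual-stained, untreated sample. Dual-stained, heat-killed cells will define my dead gate, and the remaining upper region will be double-positive. Single stains will reveal spillover.

If I still get 65%, I will ask when the culture was inoculated, because ageing cells become double-positive while Sytox-only stays low. The expected range rests on one laboratory's work with H37Rv, so I will confirm it on fresh cultures of our strain.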